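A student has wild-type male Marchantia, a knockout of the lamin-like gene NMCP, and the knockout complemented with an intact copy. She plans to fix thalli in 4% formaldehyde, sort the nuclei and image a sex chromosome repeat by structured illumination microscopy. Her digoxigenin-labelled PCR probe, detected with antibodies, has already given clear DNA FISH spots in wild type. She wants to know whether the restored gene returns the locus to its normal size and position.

**1. What should she change before harvesting, and why?**

She should start all three lines at 0.1% formaldehyde. Fixation that suits wild type can abolish the signal in an NMCP knockout, even at an abundant repeat, and finer optical resolution cannot recover an unlabelled locus. Crosslinks may hinder denaturation or probe entry, although this is untested. Support for 0.1% is qualitative and limited to one Marchantia repeat with this type of probe, so she should check it in her own material.

**2. How should she choose the final concentration?**

She should fix every line at 0.1%, 0.3% and 1%, keeping temperature and time constant. Thirty minutes under vacuum is a conventional start. Stock volume equals final volume × target concentration / stock concentration, so 20 mL requires 125, 375 or 1,250 µL of 16% stock, respectively.

After hybridization, she should select intact nuclei by DAPI alone and count the fraction with signal. Selecting by spot brightness could discard the most altered nuclei. She needs one concentration that gives high, comparable detection and intact outlines in all three lines.

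If the knockout is blank, she should probe its chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there shows that the target is present and points to preparation, so she should try less formaldehyde.

**3. What must she check before claiming rescue?**

Wild type should retain its compact, peripheral locus under the chosen fixation. Because that cannot exclude damage peculiar to the knockout, she should also compare nuclear size and shape before and after hybridization in each line. She can then measure signal volume and distance to the nuclear edge in identically fixed samples, reporting detection rates alongside them. Rescue is supported if the knockout differs from wild type while the complemented line resembles it.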